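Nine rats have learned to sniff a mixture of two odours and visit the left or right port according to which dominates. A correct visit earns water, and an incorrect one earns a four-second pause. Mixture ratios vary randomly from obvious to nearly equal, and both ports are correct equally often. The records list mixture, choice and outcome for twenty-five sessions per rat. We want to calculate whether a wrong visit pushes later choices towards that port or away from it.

Such records can arise from two alternating processes. An engaged rat follows the odour and rarely errs. A disengaged rat keeps visiting one port and is wrong half the time.

Let d be the fraction of disengaged trials and e the engaged error rate. The share of errors due to disengagement is

f = 0.5d / [0.5d + (1 − d)e].

Because e is small, f far exceeds a modest d. If states persist, then approximately

P(repeat after error) = f·r_disengaged + (1 − f)·r_engaged,

where each r is that state's post-error repetition probability. With r_disengaged near one, the total can exceed one half even when r_engaged is below it. Pooling then reverses the sign, so the primary analysis must separate the states.

1. Within sessions, let win_k be the choice k trials back (right +1, left −1) if rewarded, and zero otherwise. Define err_k likewise for errors. For each rat, fit seven lags: logit P(right) = session bias + mixture terms + Σ(a_k·win_k + b_k·err_k). Negative b_k means switching.

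2. A lasting port preference makes old errors as predictive as recent ones, so look for flat, positive b_k. Long error runs come increasingly from disengagement, so look for repetition rising with run length.

3. Persistent, unobserved states imply a hidden Markov model with a logistic choice rule per state, or GLM-HMM. Use mixture and bias inputs and multiple initialisations, comparing one to four states by held-out session likelihood. If one suffices and neither warning appears, pool.

4. Identify engaged states by steep psychometric curves and few easy errors. Assign trials at posterior probability above 0.8, and check other thresholds.

5. Refit engaged and disengaged trials separately, keeping the original lags. Report both beside the pooled weights, with error counts and intervals across rats.

6. Repeat both diagnostics on engaged trials. Since removing repetitive runs can manufacture switching, compare your weights with those from simulated state-changing rats without history effects, analysed identically.

The algebra shows only that reversal is possible. Empirical support is narrow, so never adjust states to obtain it.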